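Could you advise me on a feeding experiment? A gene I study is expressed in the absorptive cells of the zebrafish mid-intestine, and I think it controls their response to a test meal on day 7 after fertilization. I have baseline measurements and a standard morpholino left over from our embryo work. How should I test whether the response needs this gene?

Bathe the larvae in that morpholino at 20 µM, starting on day 6, for 24 hours before the meal and throughout the response. Treat siblings with matched control oligo.

Injection into eggs largely fades by this age. Pinocytic mid-intestinal enterocytes, however, collect oligo from swallowed water, and enough avoids endosomal trapping to work. You need no gavage or carrier.

Expect partial knockdown confined to those cells, and score the response there. Few targets have been tried, so verify depletion in that segment and confirm with an independent oligo.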